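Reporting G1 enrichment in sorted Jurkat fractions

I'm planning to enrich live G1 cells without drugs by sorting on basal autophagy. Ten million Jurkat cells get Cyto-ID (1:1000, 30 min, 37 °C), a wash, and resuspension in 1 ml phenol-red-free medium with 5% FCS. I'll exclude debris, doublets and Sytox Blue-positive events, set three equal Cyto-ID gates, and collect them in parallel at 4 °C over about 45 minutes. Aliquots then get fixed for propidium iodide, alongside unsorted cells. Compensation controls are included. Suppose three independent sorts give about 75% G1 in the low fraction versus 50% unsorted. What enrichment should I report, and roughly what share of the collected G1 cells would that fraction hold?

Let's imagine that our reported numbers turn out wrong even though compensation, viability and the DNA histograms all looked fine. What could those checks have missed? One candidate is the wait after washing. If Cyto-ID fades over the 45 minutes, later cells slide down into the low gate, and compensation controls would never tell us.

How much would that matter? We would need a loss comparable to the brightness gap between neighbouring thirds to scramble the fractions badly. At 4 °C, dye efflux and vesicle turnover are slow, so that is unlikely in this time, and parallel collection gives every fraction the same window. Fading would also tend to dilute the low fraction with cells from the middle, weakening the enrichment. Our 75% comes from an independent DNA stain, so it still describes what is in the tube. Drift could only upset the share calculation by making that tube hold more than a third of the cells, which we can see from the sorter's counts.

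Working back one more step, we are assuming that the unsorted sample represents the live singlets we collected. If gating had raised G1 from 50% to 75% by itself, Cyto-ID would deserve no credit. But that would require discarding at least two thirds of the non-G1 cells, which is implausible with ordinary gates on a healthy culture. We already have the check, because the three fractions should average about 50% G1.

So we report a 1.5-fold G1 enrichment, from 50% to 75%, or 25 percentage points. For the share, picture 300 collected cells, of which 150 are in G1. The low fraction gets 100 cells, including 75 in G1, so it holds about half of the collected G1 cells. The other two fractions hold the rest and should average about 37.5% G1.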